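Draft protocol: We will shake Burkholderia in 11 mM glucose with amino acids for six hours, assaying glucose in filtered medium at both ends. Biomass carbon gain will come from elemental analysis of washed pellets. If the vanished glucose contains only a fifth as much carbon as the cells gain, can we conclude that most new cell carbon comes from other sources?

Comments: Changing cell size would distort turbidity, but you measure pellet carbon directly.

You also let disappearance stand for uptake, which overcounts whenever material has somewhere else to go. Burkholderia, even without an annotated glucose dehydrogenase, can leave much of its glucose outside as gluconate, so actual consumption requires measuring both.

To mislead you, though, that error would have to favour your conclusion. Glucose loss sets a ceiling on sugar carbon consumed. If the ceiling is a fifth of the gain, gluconate can only make the true share smaller. The conclusion would hold, so proceed as drafted.

1. Multiply the molar glucose loss by six.
2. Divide by the molar gain in biomass carbon.
3. Report this as glucose's maximum contribution.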